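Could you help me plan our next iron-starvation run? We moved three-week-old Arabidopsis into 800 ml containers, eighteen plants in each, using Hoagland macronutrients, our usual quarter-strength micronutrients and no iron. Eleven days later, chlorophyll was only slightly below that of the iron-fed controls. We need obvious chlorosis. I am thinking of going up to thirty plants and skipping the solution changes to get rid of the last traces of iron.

Use fewer plants and restore the micronutrients. Iron-starved roots induce IRT1, which also admits manganese and zinc, and NRAMP1, which admits manganese. Their accumulation appears to worsen chlorosis. Your crowding and dilution both restrict that supply, and thirty plants would restrict it further.

1. Put two plants in each 800 ml container, including controls, and replicate with more containers.
2. Bring manganese and zinc to full Hoagland strength and keep sulphate sufficient. Each plant's supply is concentration × volume ÷ plant number, so these two changes raise it 36-fold.
3. Keep one renewal schedule throughout. The effect of renewal is untested, but skipping changes could deplete these metals too.
4. After ten days, punch discs from leaves formed during treatment and extract them in pure acetone in darkness. Chlorophyll in µg/ml is 7.05 × A661.6 + 18.09 × A644.8, where A is absorbance. Multiply by extract volume and divide by disc area.

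The evidence is narrow, so include a few denser containers to gauge the effect. If leaves stay green, measure their manganese, zinc and iron before hunting for contamination.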